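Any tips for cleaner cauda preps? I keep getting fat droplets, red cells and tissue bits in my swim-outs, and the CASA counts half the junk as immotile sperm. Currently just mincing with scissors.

Stop mincing and nick the cauda instead, since chopping releases most of that debris. Assuming these are mouse preps, I would do the following.

- Trim off the fat and surface vessels under a dissecting scope, roll the cauda briefly on filter paper, and rinse it in a separate dish of warm medium. Clean your tools before continuing, because they carry fat across.
- Transfer it to 0.5 to 1 mL of equilibrated medium at 37°C and make three to five nicks with a 26 to 30 gauge needle. Avoid squeezing hard.
- Allow about 10 minutes for swim-out, then lift out the tissue without swirling.
- Move the suspension to a tube and stand it upright, warm, for five minutes. Sample from just below the surface with a wide-bore tip, since fat floats and tissue sinks.

If red cells persist, puncture a blotted cauda and lift the emerging bead of sperm directly into fresh medium. A swim-up or density gradient is cleaner still, but both select for better sperm, so avoid them when percent motility is your endpoint.

On the CASA, use playback to tighten the head size, elongation and brightness gates, and enable tail detection if available. Check that real immotile sperm are still counted by scoring a few fields by eye, then keep those settings for every group.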